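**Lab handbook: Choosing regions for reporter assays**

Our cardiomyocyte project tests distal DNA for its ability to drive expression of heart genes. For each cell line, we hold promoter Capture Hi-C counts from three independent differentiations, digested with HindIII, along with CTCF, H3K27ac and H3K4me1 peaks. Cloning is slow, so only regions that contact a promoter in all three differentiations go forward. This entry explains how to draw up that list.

A list made by intersecting identical fragment pairs would omit many regions worth testing. Each library samples ligation products sparsely, so a recurring loop often peaks on different fragments.

1. Remove trans contacts, which are too sparse, and bait-to-bait contacts, where double capture creates artificial peaks.
2. Call each replicate with ChiCMaxima. Smooth counts within 1.5 Mb of each bait by loess (span 0.05), then find maxima in windows of 20 covered fragments. Also try 50, because window size is the most influential calling setting. Larger windows give fewer, better-supported calls but favor short distances.
3. Retain maxima whose smoothed signal exceeds exp(mean(ln count)) over that bait's covered fragments in the same 30 kb distance bin. This allows for background falling with distance.
4. Measure each call's distance to the nearest same-bait call in each other replicate. Choose a tolerance from the distribution, starting at 20 kb, and keep calls supported within it in all three. This is the essential step, because it recovers displaced peaks.
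5. Record exact and tolerant agreement with their denominator, since the matching rule changes the answer severalfold. Do not choose a caller on agreement alone. Exact rates run from under 10% for ChiCMaxima to about half for GOTHiC, whose calls can nevertheless overlap active chromatin least often.
6. Check the tolerance on our data, because experience elsewhere is mixed. Overlay quantile-normalized, smoothed profiles to look for shared peaks. For each chromatin feature, divide the fraction of called other ends overlapping it by the fraction among all mappable non-bait fragments. Compare this enrichment at zero and at your chosen tolerance, treating it as indirect evidence of accuracy.
7. Use chromatin peaks to choose inserts within each retained region, since 20 kb cannot single out an enhancer. Consult a joint CHiCAGO run too, as each caller finds plausible loops the other misses.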